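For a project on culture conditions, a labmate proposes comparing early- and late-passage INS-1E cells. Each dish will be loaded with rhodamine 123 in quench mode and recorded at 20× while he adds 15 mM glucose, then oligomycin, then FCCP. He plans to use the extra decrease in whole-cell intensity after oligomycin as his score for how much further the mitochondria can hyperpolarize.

This score would report a hyperpolarization that does not occur. A whole-cell decrease signifies uptake of cytosolic dye only while mitochondrial fluorescence stays constant. In glucose-stimulated INS-1E cells, oligomycin lowers the mitochondrial fluorescence itself, while cytosolic dye, seen through the nucleus, is unchanged.

The essential revision is to score a nuclear region free of mitochondria. He will need optics that separate the two, such as a 60×, NA 1.4 widefield objective at 0.18 µm per pixel. Each passage group should receive 2 µg/mL oligomycin, with vehicle in a parallel dish, before finishing with 1 µM FCCP.

Spatial high-pass filtering will give him a mitochondrial movie, whose own trace will display the dimming. He should collapse that movie into a maximum projection and place the nuclear regions where no mitochondrion ever appears. Their intensities must come from background-subtracted images that have not been filtered.

Should those regions fail to show a glucose decrease and an FCCP increase, he should use calibrated TMRM instead. Once they show both, he should compare the passages by whether the nuclear signal moves beyond vehicle after oligomycin.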